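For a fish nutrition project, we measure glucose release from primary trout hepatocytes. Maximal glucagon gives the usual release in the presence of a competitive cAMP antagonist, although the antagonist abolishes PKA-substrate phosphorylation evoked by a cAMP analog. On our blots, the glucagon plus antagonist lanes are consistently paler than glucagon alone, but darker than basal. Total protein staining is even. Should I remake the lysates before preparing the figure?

The signal in each lane arises when lysis mixes substrates phosphorylated by PKA throughout the cell. Glucose release comes through one amplified branch of that signaling, which may run at full speed on a fraction of the available activity. Partial loss of glucagon-evoked bands alongside unchanged maximal release is therefore what I would expect. It gives you no reason to remake the lysates.

Quantify the loss as 1 − (glucagon increment over basal with antagonist)/(glucagon increment over basal without antagonist). Do the same for an analog dose matched to glucagon for phosphorylation.

Then titrate glucagon with and without antagonist, measuring cAMP, bands and glucose under matched conditions. Report the maximum and EC50 for each readout separately, since release may shift to higher doses without losing its plateau. To confirm that the bands depend on PKA, use PKI peptide and an inactive control, and verify that delivery lowers phosphorylation.

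Support for this pattern comes mainly from one mammalian cell type, so rely on your titration for the size of the reserve in trout.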